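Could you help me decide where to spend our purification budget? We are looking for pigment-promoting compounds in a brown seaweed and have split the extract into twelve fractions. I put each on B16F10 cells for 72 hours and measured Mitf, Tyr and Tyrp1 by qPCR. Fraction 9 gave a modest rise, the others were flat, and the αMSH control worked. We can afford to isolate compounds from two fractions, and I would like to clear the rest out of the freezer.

The natural move is to rank by fold change and purify fraction 9 and the runner-up. Keep everything for now, because that ranking reflects only direct induction. Your cells had no keratinocytes feeding them αMSH, so a fraction that strengthens this signal could be among the eleven flat ones. The control wells received their own hormone and cannot rule that out.

1. Run an αMSH dilution series from 0.02 to 20 nM. Take as your priming dose the highest one that moves neither transcripts, tyrosinase activity nor melanin, perhaps near 0.2 nM. Take care here, since a saturating dose can conceal potentiation.
2. Retest all twelve fractions at non-toxic doses, primed and unprimed, alongside vehicle, priming alone and 20 nM αMSH. Equalize the solvent. If space is short, do the primed set first.
3. Give fraction and hormone at the same time in medium without phenol red, and extract RNA after 72 hours.
4. Check that 20 nM induces Mitf and Tyr; Tyrp1 may stay put. Reduce the priming dose if it has lifted the baseline.
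5. Express primed fractions relative to priming alone, and unprimed ones relative to vehicle, as 2^(−ΔΔCt). Run a two-way ANOVA on ΔCt and examine the fraction-by-αMSH interaction.
6. Follow up dose-dependent hits with priming, reading L-DOPA oxidation at 475 nm and melanin in both cells and medium at 405 nm. Seaweed fractions are often colored, so subtract their blanks before normalizing to protein.

Then choose your two from the confirmed inducers and potentiators. If you pick a potentiator, keep priming in every assay that guides its purification, or you will lose track of the activity.

Fraction 9 may still win. There is too little evidence to predict how often priming uncovers a hit, and activity in mouse melanoma cells does not establish an effect in people.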